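Seeing soluble fluorescent proteins vanish from frozen, solvent-treated brain sections, one might hastily decide that the solvents destroy fluorescence. Yet the same proteins still outline neurons when fused to a protein that crosses the membrane several times. The soluble ones probably just leak away.

Collagen IV is written off in a similar way when tissue is dissolved with collagenase for mass spectrometry. It still gives a leading signal, probably from its resistant ends. In both cases, the treatment's reputation overstates the loss.

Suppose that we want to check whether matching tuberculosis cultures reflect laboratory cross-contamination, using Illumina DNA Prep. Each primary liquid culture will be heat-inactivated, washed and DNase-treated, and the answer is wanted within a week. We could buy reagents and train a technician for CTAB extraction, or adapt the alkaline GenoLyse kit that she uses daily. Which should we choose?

The case for CTAB rests on an expected casualty: alkali should separate the strands that tagmentation needs, as collagenase should erase collagen. That expectation undersells the kit and would delay the answer. Here, though, no anchor or resistant domain is known, so compatibility has to be learned by trial.

Pilot GenoLyse, which can equal CTAB in mapping and depth once its extracts are purified. Heat at 95°C for ten minutes and spin. Precipitate 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol, then wash, redissolve and clean with an equal volume of beads. Do not swap in Xpert buffer, which fails even with a high yield. Amplifying a 600 bp mycobacterial target reveals that failure, so run this PCR before making libraries.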